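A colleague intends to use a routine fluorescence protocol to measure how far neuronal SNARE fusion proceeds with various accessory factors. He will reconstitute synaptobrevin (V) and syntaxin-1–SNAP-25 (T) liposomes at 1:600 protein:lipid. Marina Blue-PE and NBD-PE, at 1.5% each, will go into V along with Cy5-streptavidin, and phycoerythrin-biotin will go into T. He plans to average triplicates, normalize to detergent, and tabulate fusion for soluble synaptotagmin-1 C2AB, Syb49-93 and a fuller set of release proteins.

The essential addition is to repeat each key condition with the probes on the opposite liposomes. Triplicates of one arrangement can agree closely and still conceal a dependence on placement. With C2AB and Ca2+, reversal depresses both signals, lipid mixing most markedly. It also reduces both with Syb49-93, which gives much lipid mixing and scant content mixing to begin with. Placement makes little difference when Munc18-1, Munc13-1 C1C2BMUNC2C, NSF, αSNAP and Ca2+ act together, so a reassuring result there cannot vouch for his other conditions.

He should revise the protocol as follows.

1. Prepare four batches, comprising the usual pair and a fully reversed pair. Match their size, protein content and probe loading between orientations.
2. Combine V and T at 0.25 mM lipid each. Include 5 µM unlabeled streptavidin outside so that leakage does not register as content mixing.
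3. Follow lipid and content mixing in the same reaction, because lipid mixing is never sufficient evidence of fusion.
4. Measure FRET at dye densities from 1.5% down to 0.5% in both membrane types. Similar curves are expected and exclude differing FRET efficiencies. A whole round of fusion at 1.5% reaches only roughly 20% of the detergent value, so that value must not be equated with one round.
5. Compare orientations condition by condition, and recheck any gap with freshly made liposomes.

He should not count on loading the two content probes equally. Dropping Cy5-streptavidin from 8 µM to 4 µM could reduce the C2AB content gap, but the benefit has not been quantified, and he should anticipate a residual content gap and a large lipid gap.

Running both arrangements will not reveal which is right. He can adopt one calibrated orientation wherever both signals agree within batch variability and content mixing confirms fusion. Wherever the gap persists, his table should list both results, with neither presented as the extent of fusion.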